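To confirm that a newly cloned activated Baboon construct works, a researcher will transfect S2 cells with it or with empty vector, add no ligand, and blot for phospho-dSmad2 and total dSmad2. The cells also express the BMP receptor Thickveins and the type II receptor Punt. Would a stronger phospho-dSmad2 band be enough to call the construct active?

Band intensity reflects the amount of dSmad2 loaded multiplied by the fraction phosphorylated. Dividing by total dSmad2 removes the first factor, and dividing again by the empty-vector ratio gives the change due to the construct.

A further term matters when BMP signaling supplies the readout, as with wing pouch phospho-Mad, which activated Baboon suppresses. Here the readout is Baboon's own substrate, and effects on BMP signaling do not alter what a rise means. Calculate the fold change from unsaturated bands, and accept the construct if it is reproducibly above one.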